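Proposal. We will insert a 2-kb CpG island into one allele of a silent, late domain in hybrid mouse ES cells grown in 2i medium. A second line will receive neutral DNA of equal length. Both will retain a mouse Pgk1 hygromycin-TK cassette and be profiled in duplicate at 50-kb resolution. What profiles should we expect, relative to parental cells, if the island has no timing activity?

Review. Both inserts contain an expressed gene, so neither can be assumed neutral. A component included for convenience can move the baseline when it acts on the process under study. In this design, both edited alleles may replicate earlier even if the island does nothing. Mouse PGK can partly advance a late domain, probably because of the transcription it drives, although the size of any shift at this site is unknown. Comparison with parental cells could then give a false positive, while comparison between the inserts could miss a real effect masked by the marker.

I recommend replacing the promoter with human PGK and confirming its identity by sequence. The shared name is misleading, since the human version driving a short transcript leaves timing alone at almost every site examined. It loses that advantage when driving a long gene, so terminate the transcript and orient it away from any such neighbour.

Please also include a cassette-only line and check nascent RNA for readthrough. Predict a parental profile for an inactive island only once that line shows no advance beyond replicate variation.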